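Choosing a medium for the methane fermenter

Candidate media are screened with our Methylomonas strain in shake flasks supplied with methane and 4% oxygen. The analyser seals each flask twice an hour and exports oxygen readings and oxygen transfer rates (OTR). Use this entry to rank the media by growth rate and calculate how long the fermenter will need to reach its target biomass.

1. Plot ln(OTR) against time and fit only each flask's straight segment. At this oxygen level, OTR rounds off for hours before flattening. Fitting the whole rise underestimates growth rates and can reorder the media.

2. Inspect the oxygen readings for closure dips and a sinking baseline. Both reduce the driving force for transfer and probably contribute to the rounding, although that link is unproven.

3. Refit after dropping the last few points. A steeper slope suggests that your window included the shoulder.

4. Run the leading media at several fills. Fuller flasks should bend earlier and plateau lower if transfer is limiting.

5. Vary nitrate before rejecting a medium for its rounded curve, because a sufficient medium can give that shape too. Suspect shortage if the bend shifts.

6. Rank by the accepted slopes, μ, and calculate time as ln(target biomass / starting biomass) / μ, plus any lag. This holds only while the fermenter's gas transfer and nutrients meet demand.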